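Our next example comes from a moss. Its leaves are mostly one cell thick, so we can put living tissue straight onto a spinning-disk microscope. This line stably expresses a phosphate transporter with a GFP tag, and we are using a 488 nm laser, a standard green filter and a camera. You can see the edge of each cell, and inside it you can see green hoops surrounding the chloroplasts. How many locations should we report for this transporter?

For now, report only the cell edge. You may be thinking that chlorophyll glows red, so the hoops must be our tag. But chloroplasts also give off light that passes a green filter, and it can appear as an outline. A camera counts those photons just as a scanning confocal does.

So we have to identify the emitter. Begin with wild-type moss at the same power, exposure and display range, and look for hoops. Then take the tagged line to a lifetime instrument, because this is the test that counts. In the green channel, compare the hoop with the labeled cell edge and the chloroplast interior. Expect roughly two to three nanoseconds for GFP, and usually less for autofluorescence. If you cannot measure lifetimes, use a spectral detector and unmix against GFP and wild-type chloroplasts.

Only a hoop with GFP's signature earns a follow-up with envelope markers. The evidence for this artifact is limited and comes from leaf protoplasts, so let your own controls tell you how strong it is in moss.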